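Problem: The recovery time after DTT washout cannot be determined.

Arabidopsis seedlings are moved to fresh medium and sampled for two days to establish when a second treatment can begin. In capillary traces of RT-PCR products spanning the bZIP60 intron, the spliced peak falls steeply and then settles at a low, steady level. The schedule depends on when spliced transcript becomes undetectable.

Reading the plateau as continued splicing could delay your second treatment indefinitely. Unspliced bZIP60 alone can yield a small spliced-size PCR product, probably through its double hairpin.

Remedy: Amplify genomic DNA replicates alongside the time course, matching unspliced input and conditions, and subtract their mean spliced-size signal. Water blanks cannot reveal this background. If the unspliced peak saturates, use background-corrected copies from a spliced RNA standard curve instead of percentages. Choose the first time from which samples stay below mean background plus three standard deviations, remembering that lower activity remains possible.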